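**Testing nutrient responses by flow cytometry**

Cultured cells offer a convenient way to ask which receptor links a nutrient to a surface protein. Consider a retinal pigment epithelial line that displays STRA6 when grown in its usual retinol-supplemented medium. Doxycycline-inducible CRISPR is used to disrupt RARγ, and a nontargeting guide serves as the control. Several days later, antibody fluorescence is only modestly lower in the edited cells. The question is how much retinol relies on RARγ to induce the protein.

Withdraw retinoids, including those in serum, and let STRA6 fall before adding doxycycline. Otherwise, expression induced earlier may outlast the receptor and make it seem unnecessary. Once receptor loss is verified, return retinol to half of the edited and control cultures. This recovers the control signal and tests fresh induction.

For each guide, subtract depleted from restored fluorescence, then calculate dependence as 1 − (edited increase / control increase). Suitable intervals are not established for such cultures, so first confirm in unedited cells that withdrawal lowers STRA6 and restoration brings it back.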